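How much does a name on a tube tell you? Powder sold as fucoidan, a seaweed polysaccharide, may contain plenty of it or none, and still give a believable molecular weight. Unless someone checks its sugars and sulfate, whatever the powder does is credited to fucoidan.

Likewise, a virus stock grown through successive cultures can look feebler than one made from cloned DNA, at equal infectious doses. Uncounted defective particles are probably responsible, but the strain takes the blame. In both cases, a property of one preparation is mistaken for a property of the thing named.

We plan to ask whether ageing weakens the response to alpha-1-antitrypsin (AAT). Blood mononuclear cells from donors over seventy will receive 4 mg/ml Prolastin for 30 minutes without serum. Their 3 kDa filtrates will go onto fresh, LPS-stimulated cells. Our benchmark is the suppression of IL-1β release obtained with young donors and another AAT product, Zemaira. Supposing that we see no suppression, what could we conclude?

The groups differ in the source of their material as well as in age. Manufacture can change properties that no label records, and these then pass for biology. Here equal protein concentration offers the false reassurance of equal infectious dose, and age would be blamed as the strain was. Unlike the doubtful powder, however, both products would pass an identity test.

We could conclude nothing about ageing. Suppression tracks, and probably depends on, the free thiol of AAT's single cysteine, Cys232. Zemaira, purified with a reducing step, is rich in it. Prolastin is poor in it, so little or no effect is expected even in young donors. Results with ATP-triggered release offer no reassurance, since there the ranking reverses.

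Run a fluorimetric thiol assay on each lot after buffer exchange, and divide by protein molarity, about 77 µM at 4 mg/ml. Then test both age groups with one thiol-rich lot, keeping Prolastin as a comparator.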